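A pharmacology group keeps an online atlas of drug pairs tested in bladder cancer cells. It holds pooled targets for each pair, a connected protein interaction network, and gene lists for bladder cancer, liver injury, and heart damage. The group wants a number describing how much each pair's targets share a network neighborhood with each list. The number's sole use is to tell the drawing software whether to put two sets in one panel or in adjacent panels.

Targets and gene lists are compiled one protein at a time, so two sets can occupy the same region while sharing few members. A useful measure must therefore count the links between them.

Such counts mislead when they stand in for harm. Synergistic anticancer pairs without warnings tend to sit nearer to both disease and toxicity genes than antagonistic, flagged pairs do, and telling benefit from harm is better attempted with network propagation and enrichment. Here, however, the number only arranges panels. Position on the network is the very thing wanted, so ordinary shortest-path separation is right. It can be built up as follows.

1. Map a pair's pooled targets, A, and one gene list, B, to network identifiers. Remove duplicates and record anything that fails to map.

2. Each edge records an association, so count it as one step and find shortest paths by breadth-first search.

3. For every member of A, take the distance to the nearest member of B, and do the same from B to A. Average all these distances to obtain d_AB. A protein in both sets contributes zero.

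4. A gap of two steps means more for compact sets than for scattered ones, so measure their internal spread. Average the distance from each member of A to its nearest other member to obtain d_AA, and repeat for d_BB. This requires at least two mapped members per set.

5. Subtract the average spread from the gap, giving s = d_AB − (d_AA + d_BB)/2.

6. A negative s means that the sets are nearer to each other than their own members are on average, so draw them together. Otherwise, use adjacent panels.

Repeat for every pair and list on the same network release, and pass the values directly to the drawing software.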